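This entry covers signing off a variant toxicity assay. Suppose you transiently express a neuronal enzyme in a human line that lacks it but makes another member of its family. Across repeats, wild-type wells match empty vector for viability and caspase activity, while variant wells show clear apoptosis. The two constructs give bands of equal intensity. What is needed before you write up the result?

1. Check wild type against vector first. In a host expressing a paralog, wild type can itself kill and conceal a harmful variant, as JIP3 does in HeLa cells. Here wild type resembles vector, so nothing is concealed.
2. File the blot with the readings, because matched expression shows that extra protein does not explain the variant's toxicity.
3. Accept the plain comparison without paralog knockdown, since the constructs already separate. Report the result as support for a toxic gain of function.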